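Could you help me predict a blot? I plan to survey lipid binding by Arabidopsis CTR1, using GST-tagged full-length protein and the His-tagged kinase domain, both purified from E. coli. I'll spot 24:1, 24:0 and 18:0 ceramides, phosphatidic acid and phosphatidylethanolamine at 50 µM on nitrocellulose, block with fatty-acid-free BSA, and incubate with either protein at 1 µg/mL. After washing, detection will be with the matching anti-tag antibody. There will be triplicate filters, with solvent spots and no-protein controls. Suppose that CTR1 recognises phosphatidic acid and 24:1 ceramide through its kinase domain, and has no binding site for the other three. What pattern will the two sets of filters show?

With lipids dried onto nitrocellulose, I would first consider whether the proteins might stick to any greasy spot. To change the pattern, that sticking would have to survive blocking and washing and rival the specific signal. Your proteins are dilute, roughly 10 nM for the full-length fusion and 30 nM for the kinase domain, and BSA will be in great excess to cover hydrophobic surfaces. The panel also checks this for you, since 24:0 ceramide is at least as hydrophobic as 24:1 and would light up too if greasiness were enough. I would expect faint background at most.

Both constructs contain the kinase domain, so both should recognise the same lipids. Their absolute intensities may differ because the molar concentrations, tags and antibodies differ.

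The anti-GST and anti-His filters will therefore show the same pattern across the triplicates: clear spots at phosphatidic acid and 24:1 ceramide, with 24:0 ceramide, 18:0 ceramide, phosphatidylethanolamine, the solvent spots and the no-protein controls at or near background.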